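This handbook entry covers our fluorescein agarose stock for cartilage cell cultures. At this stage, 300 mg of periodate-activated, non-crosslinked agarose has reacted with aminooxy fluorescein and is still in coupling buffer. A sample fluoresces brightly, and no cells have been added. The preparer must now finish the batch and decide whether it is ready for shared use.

1. Reserve a little for water washing as a positive control. Water can leave substantial free dye even after weeks.
2. Shield the remainder from light. On a solvent-resistant filter, remove buffer with 200 mL water, 300 mL acetone and 10 mL DMSO.
3. **Dissolve completely in 40 mL DMSO**, allowing about 90 minutes. This dismantles the network and probably frees retained dye.
4. **Precipitate fully with acetone**, filter, rinse with 200 mL acetone and **soak overnight in 400 mL acetone**. Keep both solvent treatments, because their separate effects are unknown.
5. Filter and remove residual liquid with 100 mL water, then 200 mL acetone. Air-dry for two days.
6. Recast at 1.5% and photobleach several 10 µm spots, because clean washes cannot exclude slow release. Follow each for 500 seconds and one for 1–2 hours.
7. Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], using the intensities before (Ipre) and immediately after (I₀) bleaching. The plateau estimates the mobile fraction, so approve the batch only if it is indistinguishable from zero. Otherwise, return to step 3.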